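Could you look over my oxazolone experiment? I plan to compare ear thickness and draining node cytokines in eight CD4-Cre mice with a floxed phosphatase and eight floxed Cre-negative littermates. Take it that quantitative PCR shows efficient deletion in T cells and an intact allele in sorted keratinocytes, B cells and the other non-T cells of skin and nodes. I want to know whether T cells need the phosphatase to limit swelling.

Your design fits the question. Such comparisons become ambiguous when the driver also acts in skin, as with the OX40-Cre knock-in, which recombines a reporter in healthy epidermis and can take a floxed gene out of keratinocytes. You are using CD4-Cre, and your allele is intact in the non-T cells at both readout sites, so marrow chimeras are unnecessary. Match the groups for age and sex, measure ears blind to genotype, and subtract each mouse's baseline thickness. Run the littermate comparison as planned and attribute a difference to deletion in T cells.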